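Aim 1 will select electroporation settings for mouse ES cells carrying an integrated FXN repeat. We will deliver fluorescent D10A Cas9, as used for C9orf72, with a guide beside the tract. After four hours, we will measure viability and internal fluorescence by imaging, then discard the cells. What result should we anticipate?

This borrows a treatment across repeat motifs, which can respond differently to identical damage for reasons not understood. Nicking may never lengthen FXN, whereas a nearby wild-type Cas9 break can do so in roughly 3% of clones. Published experience is mixed, and any aim seeking expansions should test this.

Here, though, the endpoint is protein entry. The nick may well produce no expansions, but a cell that has taken up labelled protein fluoresces either way, so the ranking of settings can't change.

Expect stronger pulses generally to increase uptake at some cost in survival. Proceed with the labelled nickase, and choose the setting that gives the most live, fluorescent cells.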